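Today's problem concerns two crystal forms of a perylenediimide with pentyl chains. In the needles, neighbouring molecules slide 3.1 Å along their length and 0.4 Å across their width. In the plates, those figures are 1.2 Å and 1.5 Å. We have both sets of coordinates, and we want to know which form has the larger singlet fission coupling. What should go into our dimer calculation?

Many of you would replace pentyl with hydrogen, since the excitation energy hardly moves. But look at the intact needle dimer from above. That long slide, with so little sideways shift, parks chain hydrogens over the neighbour's π core. Such contacts can alter the coupling up to about twofold without either core moving.

Could you check with methyl? It stops short of the contact too, so both caps can agree and both be wrong. Nor can you apply a correction factor, because the error goes either way. You could put these crystals in the wrong order.

So keep the chain through the contacting atoms, which means at least ethyl, pointing as it does in the crystal. Preserve the slips and spacing. Compute the coupling with charge-transfer mixing, for both bright and dark excitons. For the plates, hydrogen gives an approximate answer if the chains really stay clear.

This advice rests on a narrow computational base, so run the needles once with full pentyl at an affordable level, and lengthen your cap if it disagrees at that level. Name a winner only when the gap clearly exceeds the remaining truncation error.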